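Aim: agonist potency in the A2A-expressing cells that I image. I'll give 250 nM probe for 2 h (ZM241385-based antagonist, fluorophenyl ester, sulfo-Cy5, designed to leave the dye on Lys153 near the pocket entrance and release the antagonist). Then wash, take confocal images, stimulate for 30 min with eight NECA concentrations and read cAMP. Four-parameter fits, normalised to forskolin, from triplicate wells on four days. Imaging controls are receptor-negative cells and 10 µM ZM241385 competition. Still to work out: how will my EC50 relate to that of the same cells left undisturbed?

The main thing that could move your curve is antagonist surviving the wash, whether intact probe or the released fragment. Competition shifts EC50 by roughly one plus its free concentration divided by its Kd, so a twofold shift needs about a Kd's worth remaining, probably a few nanomolar or more. Several full exchanges should get you below that. Once the ester has reacted, the antagonist is untethered, and ZM241385-like ligands generally dissociate over minutes at 37°C, so warm washes, imaging time and the 30 min stimulation all favour clearance. A single cold rinse would be less safe.

The dye could also hinder NECA, and acylation removes Lys153's charge. However, that residue sits on an extracellular loop, while NECA binds deeper, and hydrophilic sulfo-Cy5 should mostly face the solvent. A modest change in binding kinetics is more plausible than a blocked pocket.

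As for handling, illuminated Cy5 can generate reactive oxygen, but a few ordinary confocal fields expose only a small fraction of the cells supplying your cAMP signal. Solvent carryover should be negligible after washing.

I'd expect essentially the same NECA EC50 as in undisturbed cells, roughly within twofold, with a similar forskolin-normalised maximum. Run untreated and vehicle-treated, washed wells alongside for the comparison, and keep the 10 µM ZM241385 wells for imaging only, since that much antagonist is harder to wash out.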